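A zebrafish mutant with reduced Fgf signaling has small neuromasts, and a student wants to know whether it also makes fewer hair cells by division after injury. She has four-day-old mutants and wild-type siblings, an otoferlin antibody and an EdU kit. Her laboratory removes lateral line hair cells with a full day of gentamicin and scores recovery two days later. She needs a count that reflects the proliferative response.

Most people would rinse away the drug and then add EdU. To see what that counts, follow how a hair cell becomes labeled: its precursor must pass through S phase while EdU is available.

Let exposure run from hour 0 to hour 24. Among the extra hair cells produced by injury, let E be those whose precursors finish their last S phase before hour 24, and L those whose precursors replicate later. Let B be labeling from ordinary growth, assumed similar in both groups.

With EdU starting at hour 24, controls show B and treated fish show about B + L. The difference contains none of E, however long labeling continues.

Now place the response on this clock. It begins with the first deaths, and proliferation peaks some 12 to 21 hours after acute injury. E is therefore probably large, and if L is small, the groups look alike despite good regeneration. To capture E, the label must be present during the damage. The procedure follows:

1. Combine 200 µM gentamicin with 500 µM EdU for 24 hours. Give controls of each genotype only EdU.
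2. Fix a subset of every group at washout and count hair cells.
3. Keep the remainder in plain medium for 48 hours while labeled precursors differentiate.
4. Fix and stain for EdU, otoferlin and nuclei. Count double-positive cells through confocal stacks of the same neuromasts, averaging within each larva.
5. Calculate regeneration as final hair cells minus the group's washout mean.
6. Verify that injury increases wild-type labeling, then compare genotypes.
7. Report starting counts, because small neuromasts tend to grow back small.
8. Compare one-day and two-day chases and stain for cleaved caspase-3, because new cells that die also lower the count.

This argument rests on known kinetics and scant direct observation, and it does not establish that L is zero. Test it, especially if the drug, dose or duration changes, with pulses before washout, after washout and across both.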